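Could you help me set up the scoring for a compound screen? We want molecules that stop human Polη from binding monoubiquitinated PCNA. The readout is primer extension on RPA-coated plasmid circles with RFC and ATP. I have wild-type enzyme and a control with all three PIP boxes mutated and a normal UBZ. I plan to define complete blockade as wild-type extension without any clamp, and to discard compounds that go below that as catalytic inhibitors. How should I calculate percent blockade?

Move your floor first, or you may discard your best compounds. Polη without PIP boxes extends less with either clamp than with none, apparently because loading obstructs the primer end. Its UBZ cannot compensate alone.

Divide each extended fraction with Ub-PCNA by its matching no-clamp value to get R. Then calculate percent blockade = 100 × (R of untreated wild type − R of treated wild type) / (R of untreated wild type − R of mutant).

Identify catalytic inhibitors in clamp-free reactions. Evidence for this floor is only qualitative, so establish it with your own replicates.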